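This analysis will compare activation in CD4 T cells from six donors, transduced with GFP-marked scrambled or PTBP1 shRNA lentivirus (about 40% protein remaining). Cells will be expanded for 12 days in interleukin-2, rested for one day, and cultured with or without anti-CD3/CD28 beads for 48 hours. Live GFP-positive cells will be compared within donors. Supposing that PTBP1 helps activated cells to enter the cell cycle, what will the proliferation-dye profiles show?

A proliferation dye loaded just before stimulation is shared between daughter cells, so fluorescence roughly halves with each division. Previously expanded T cells usually begin dividing again about a day after restimulation, which allows roughly one or two divisions by 48 hours. Cells that enter the cycle late, or fail to enter it, remain in the brightest peak.

The beads act through CD3 and CD28, so lower receptor levels after knockdown could in principle weaken the stimulus. However, beads cluster these receptors strongly, and a substantial loss would probably be needed to limit division. Nothing here suggests that a partial knockdown causes such a loss. Both groups receive the same beads, and even a receptor change would be one route by which PTBP1 supports the response, so it does not alter the prediction.

With beads, the scrambled-control profile will shift towards lower fluorescence, with many cells in the first or second daughter peak. The PTBP1-knockdown profile will stay brighter, with a larger undivided peak and fewer cells in the later generations. Because about 40% of the protein remains, division should be reduced rather than abolished. Without beads, both groups should remain largely in a single bright peak, which will define the undivided gate.

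Within each donor, the expected result among live GFP-positive cells is a lower percentage divided and a lower division index after PTBP1 knockdown.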